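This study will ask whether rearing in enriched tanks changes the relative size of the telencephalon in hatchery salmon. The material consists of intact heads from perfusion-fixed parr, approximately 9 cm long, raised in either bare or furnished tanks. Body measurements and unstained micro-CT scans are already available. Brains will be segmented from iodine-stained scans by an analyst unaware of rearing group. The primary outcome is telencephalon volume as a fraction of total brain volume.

Both lenses will be excised before staining. If retained, they would absorb enough iodine to harden the beam, potentially darkening the telencephalon and shifting its segmented boundary. Scaling to air and water would leave that error in place.

Each moist eye will receive a small limbal incision. The lens will be released from its ligament and muscle and removed without strain on the eye. Eye cups will remain in position, and braincases will remain unopened.

Heads will be stirred individually at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), replaced every 24 hours. The provisional duration is four days. Daily pilot scans at fixed settings will establish when the slowest region shows clear margins, high contrast and a declining interquartile range.

Because the lens effect has not been quantified, all final scans will be registered to baseline and screened for orbital streaks before groups are compared. Shrinkage will be calculated per region as 100 × (initial width − final width)/initial width. Grey values will guide segmentation without being interpreted as tissue composition.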